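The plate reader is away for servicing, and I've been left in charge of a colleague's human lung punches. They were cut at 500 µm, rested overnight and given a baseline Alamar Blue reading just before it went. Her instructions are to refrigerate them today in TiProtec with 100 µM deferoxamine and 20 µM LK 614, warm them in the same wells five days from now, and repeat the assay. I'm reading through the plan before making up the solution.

Is there any reason to alter her recipe? Those two iron chelators can weaken metabolic recovery when lung tissue is rewarmed in them after three or four weeks of cold, and live/dead staining misses the loss. These punches will wait only five days, well inside the two weeks during which metabolism holds up similarly either way.

I'll follow her instructions and add both fresh. On day five, I'll warm the plate for three hours at 37 °C, run the two-hour assay, and report the blank-corrected signal as a percentage of her blank-corrected baseline.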